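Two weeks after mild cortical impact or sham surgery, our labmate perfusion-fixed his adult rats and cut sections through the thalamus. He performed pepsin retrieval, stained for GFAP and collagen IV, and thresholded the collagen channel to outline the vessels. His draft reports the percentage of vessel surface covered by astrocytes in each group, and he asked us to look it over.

The denominator comes from collagen IV in perfusion-fixed rat brain. Heavily GFAP-wrapped stretches often escape that stain, even in shams and after pepsin, so both percentages may be low by different, unknown amounts. Lowering the threshold cannot restore unstained vessels. He should outline vessels using only an independent label, after verifying that it is continuous through those stretches and preserves GFAP staining. Calculating coverage for all segments, then for collagen-positive ones, will estimate the error. If relabeling is impossible, his draft must restrict its claim to collagen-positive segments.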